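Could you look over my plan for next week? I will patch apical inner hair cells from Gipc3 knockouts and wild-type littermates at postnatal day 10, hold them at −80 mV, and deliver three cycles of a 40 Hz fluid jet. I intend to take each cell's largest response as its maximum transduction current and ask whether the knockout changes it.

You would conclude that the maxima are similar while underestimating the knockouts. Their misshapen bundles give more current after an excitatory offset step, most likely because the sinusoid leaves some functional channels closed. Simply blowing harder can separate the rows.

Raise the drive until the peaks flatten, stopping short of separation. Deliver your three cycles, step toward the tallest row, then repeat the same three cycles. Treat the wild types identically. Divide the mean second response by the mean first, and compare genotypes on both currents and that ratio.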